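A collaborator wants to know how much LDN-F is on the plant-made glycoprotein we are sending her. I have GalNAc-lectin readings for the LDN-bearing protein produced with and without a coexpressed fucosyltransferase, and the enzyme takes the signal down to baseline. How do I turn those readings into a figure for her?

You will need mass spectra, because missing GalNAc silences the lectin just as masked GalNAc does. Hybrid FucT9a gives limited LDN-F plus much fucosylated terminal GlcNAc, whereas schistosome FucTD and FucTE give mostly LDN-F without it. All three suppress binding.

Analyze PNGase A-released glycans before and after digesting with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, making sure your control loses its antennae. LDN-F and fucosylated GlcNAc both persist, but the latter weighs 203 Da less. Send her a separate estimate for each, dividing its peak intensity by the total glycan intensity after digestion.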